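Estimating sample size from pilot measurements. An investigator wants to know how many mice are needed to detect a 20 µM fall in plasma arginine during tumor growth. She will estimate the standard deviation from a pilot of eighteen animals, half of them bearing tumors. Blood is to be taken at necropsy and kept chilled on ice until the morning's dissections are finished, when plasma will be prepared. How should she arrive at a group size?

The spread in pilot data arises from differences among animals, sample handling and assay error. In mice, some blood samples left about two hours on ice give arginine below 20 µM with ornithine above 150 µM, the delay being the likely cause. A few such values could greatly inflate the standard deviation, and doubling it quadruples the calculated number of mice. Removing outliers would leave partial losses undetected.

She should therefore centrifuge each EDTA sample immediately, before continuing the dissection, then quick-freeze the plasma and store it at −80°C. The main study needs the same handling.

If dissection forces a wait, she should first divide several draws from each group, spinning one portion at once and the other after the longest hold. Each plasma is frozen upon separation, and all are assayed together. The wait is acceptable only if each pair differs by much less than 20 µM.

For 80% power at a two-sided 5% significance level, the number per group is approximately 16 × (s/d)², where s is the within-group standard deviation and d is 20 µM. She should take s from the promptly processed plasma and round the answer up.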